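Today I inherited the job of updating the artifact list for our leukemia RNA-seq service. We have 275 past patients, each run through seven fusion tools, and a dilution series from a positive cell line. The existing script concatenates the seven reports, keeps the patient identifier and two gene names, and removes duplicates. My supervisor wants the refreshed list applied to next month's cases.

The script discards the column I most need, which is the tool's name. Without it, one tool's habitual false call weighs as much as seven tools agreeing, and a true driver could land on the artifact list.

I'll restore that column and match standardized pairs in either direction. Old and new samples will first face a three-tool threshold. Recurrence then becomes the patients meeting that threshold divided by 275. I'll keep tool-by-tool rates too, so I can discount a tool that alone keeps reporting a pair and spot noisy tools erring together.

The usual starting cutoff of 10% worries me, since some leukemia fusions really are commoner than that. I'll set ours comfortably above our most prevalent driver. Recognized pathogenic pairs get rescued on two votes and reviewed on one. Internal tandem duplications need their own review because few tools see them.

The revised frequencies are unproven here. I'll run the dilutions and confirmed cases, each absent from its own table, then rerun without rescue to learn where a novel driver would drop out.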